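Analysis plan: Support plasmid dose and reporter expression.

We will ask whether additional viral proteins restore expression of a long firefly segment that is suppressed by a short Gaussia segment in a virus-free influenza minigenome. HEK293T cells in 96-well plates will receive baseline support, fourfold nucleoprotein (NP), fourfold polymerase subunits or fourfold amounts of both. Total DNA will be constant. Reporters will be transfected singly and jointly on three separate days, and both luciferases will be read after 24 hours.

The primary outcome will be raw firefly in jointly transfected wells divided by the same day's baseline value. Only a reproducible increase will be called rescue. All other signals will likewise be expressed relative to their corresponding baselines.

The secondary outcome will be R = (F joint / G joint) / (F single / G single), using firefly (F) and Gaussia (G) from one condition. Values below one indicate competition favouring Gaussia. R will always appear beside its four component readings, because declining single-reporter firefly can raise it while output falls. It will be flagged when firefly approaches background and will never be used to predict brightness.

We provisionally expect NP alone to do little, polymerase alone to reduce output, and the combined increase to raise firefly. Supporting evidence is limited, so effect sizes will come from replicated pilots at these doses.

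Low polymerase-only readings will be retained. Exclusions will depend on baseline performance, replicate agreement and a polymerase-independent control. We will not infer NP shortage from luminescence alone.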